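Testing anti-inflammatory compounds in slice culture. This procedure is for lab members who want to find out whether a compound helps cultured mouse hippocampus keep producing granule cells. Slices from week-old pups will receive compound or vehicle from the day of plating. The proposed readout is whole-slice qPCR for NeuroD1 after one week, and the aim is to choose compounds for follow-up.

1. Drop NeuroD1 as the endpoint. In untreated slices its mRNA stays near the starting level while granule cell production falls by about nine-tenths, so controls would falsely appear to have nothing to rescue.

2. Follow untreated slices with doublecortin (DCX), normalized to ribosomal protein S12. Use freshly cut slices as day 0, because the decline starts early, and read direction only.

3. Do not rank compounds by DCX. Indomethacin lowers it while slowing loss of the immature granule cell reporter POMC-eGFP, and which readout is right remains unresolved. Hes5 is no safe substitute, as it appears unchanged when ciliary neurotrophic factor lowers both.

4. Give separate compound and vehicle slices 10 μM BrdU for 48 hours from day 7. This marks cells being born at the time of interest.

5. Culture for 14 more days so that labeled cells can differentiate, then count BrdU/Prox1 double-positive cells per dentate area. Prox1 identifies them as granule cells.

6. Advance compounds whose counts exceed vehicle across replicate preparations, since counts are what establish a treatment effect.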